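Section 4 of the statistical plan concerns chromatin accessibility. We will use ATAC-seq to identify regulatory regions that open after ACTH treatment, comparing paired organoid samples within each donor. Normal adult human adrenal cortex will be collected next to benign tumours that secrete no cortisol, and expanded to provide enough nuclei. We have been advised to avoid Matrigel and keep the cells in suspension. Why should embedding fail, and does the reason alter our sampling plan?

The cause is unresolved. Adult adrenal stem cells may divide too little to build organoids from single cells, or the cells may stick to matrix or plastic and be harvested poorly. The outcome is clear: embedded cells grow adherently and passaging loses most of them, whereas suspension yields passageable, cortisol-secreting organoids under either explanation. We will accordingly seed 30,000 cells per well, without matrix, in Pluronic-coated low-adhesion 24-well plates. Because expansion slows markedly after about three passages, both members of each donor's pair will be treated and harvested at passage two.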